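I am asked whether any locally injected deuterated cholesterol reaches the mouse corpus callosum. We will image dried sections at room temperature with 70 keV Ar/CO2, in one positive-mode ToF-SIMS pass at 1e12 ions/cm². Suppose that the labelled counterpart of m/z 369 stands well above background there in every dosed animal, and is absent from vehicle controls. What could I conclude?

This is a mild way of sampling, and mild sampling can undercount by freeing too little material. For brain cholesterol in this mode, Ar/CO2 gives fewer counts than harsher 40 keV C60, probably for that reason. Had I needed to interpret dark grey matter, I would start with water clusters and a spare section.

But a shortfall misleads only if my conclusion rests on a missing signal or on its size. Mine would rest on a peak that is plainly present, and poor yield cannot create one. A brighter beam would return the same yes. I would keep Ar/CO2 and report that labelled cholesterol reaches the corpus callosum.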